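Home-cage hearing tests measure how well mice distinguish tones, by scoring whether they refrain from poking for water when a warning tone sounds. Many fleeting visits are probably not attempts to drink. These score alike under either tone, so including them makes discrimination look poorer. In any pooled measure, contributions indifferent to the treatment weaken the contrast.

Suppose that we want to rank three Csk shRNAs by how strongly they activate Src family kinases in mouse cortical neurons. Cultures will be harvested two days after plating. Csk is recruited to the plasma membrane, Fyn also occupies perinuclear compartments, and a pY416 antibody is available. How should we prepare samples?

Membrane kinase corresponds to the real drinking attempts, and perinuclear kinase probably to the fleeting visits. Whole lysates could make all three hairpins look ineffective, since local activation can leave total pY416 almost unchanged. Visits can be filtered afterwards, but these pools must be distinguished before lysis.

Label intact neurons with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench with glycine. Extract in 1% Triton X-100 with phosphatase inhibitors and no SDS, keeping kinases bound to surface proteins. Reserve input and collect the remainder on streptavidin beads. For each hairpin, calculate pull-down pY416 over input pY416, relative to its paired scrambled control, and inspect both signals before ranking.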